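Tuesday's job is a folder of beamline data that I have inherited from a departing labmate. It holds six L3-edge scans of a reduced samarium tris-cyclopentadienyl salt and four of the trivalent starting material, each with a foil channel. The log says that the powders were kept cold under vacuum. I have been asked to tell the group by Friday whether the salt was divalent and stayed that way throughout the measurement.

I first need to decide whether white-line position can answer this. It is a poor guide for 4fⁿ5d¹ ions such as Ho(II) in these ligands, where the peak moves only about half an electronvolt. There I would use the second derivative to see whether the precursor's shoulder had vanished.

This is samarium, though. Sm(II) is 4f⁶5d⁰, so its white line should sit 7–8 eV below the trivalent one, and a direct comparison will do. It also keeps the shoulder, so finding one would say nothing about oxidation.

I will align the scans on the foil, normalize them alike and read the maxima where dμ/dE = 0. Then I will look for a contaminant peak in the salt at the starting material's white-line energy, and compare scan one with scan six for growth there.

If the lower peak dominates and nothing grows above it, I will report that the salt stayed predominantly divalent. A steady upper peak would suggest Sm(III) present from the start, while a growing one would mean oxidation during measurement.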